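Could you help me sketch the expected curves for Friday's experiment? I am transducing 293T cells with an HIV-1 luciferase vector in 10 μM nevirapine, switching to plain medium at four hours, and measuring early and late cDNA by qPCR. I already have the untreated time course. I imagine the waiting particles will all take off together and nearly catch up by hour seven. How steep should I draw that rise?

Draw it flat or gently rising, shallower than the untreated culture's initial climb, with late products furthest behind. Synthesis can stay suppressed after this treatment, beyond what particle decay predicts. The evidence is narrow and the cause unknown, although retaining just 1% of the drug would roughly halve the rate.

On Friday, include untreated, pulsed and continuously treated wells, changing all media alike. Sample at the switch, hourly afterward and the next day, using one untreated reference throughout. Claim prompt recovery only if pulsed wells quickly outpace continuous treatment and approach the initial untreated slope.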